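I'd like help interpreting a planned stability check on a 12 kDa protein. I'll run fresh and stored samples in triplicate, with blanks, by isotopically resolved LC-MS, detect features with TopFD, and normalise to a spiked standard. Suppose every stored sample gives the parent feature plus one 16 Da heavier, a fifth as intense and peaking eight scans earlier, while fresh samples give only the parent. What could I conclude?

A gain of 16 Da suggests one added oxygen, and earlier elution fits the greater polarity of an oxidised protein, assuming reversed-phase separation.

The software could in principle merge or miss overlapping species. At 12 kDa, however, most of an isotope envelope spans roughly ten peaks, so envelopes 16 spacings apart barely overlap, and their elution maxima also differ by eight scans. Both were detected in every stored sample, and a comparable feature would hardly be missed in every fresh one. The shift is also far beyond the usual one- or two-dalton assignment error.

Oxidation in the electrospray source could add the same mass, but that product would co-elute with the parent and should appear in fresh samples too. The earlier peak shows that the species existed before ionisation.

The supported conclusion is that storage produces a modified form, most likely singly oxidised protein, with methionine sulfoxide the leading candidate if the sequence contains methionine. At one fifth of the parent's intensity, it represents about 17% of the two forms combined, assuming similar ionisation. MS/MS or peptide mapping would locate the site, and any effect on activity would need its own assay.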